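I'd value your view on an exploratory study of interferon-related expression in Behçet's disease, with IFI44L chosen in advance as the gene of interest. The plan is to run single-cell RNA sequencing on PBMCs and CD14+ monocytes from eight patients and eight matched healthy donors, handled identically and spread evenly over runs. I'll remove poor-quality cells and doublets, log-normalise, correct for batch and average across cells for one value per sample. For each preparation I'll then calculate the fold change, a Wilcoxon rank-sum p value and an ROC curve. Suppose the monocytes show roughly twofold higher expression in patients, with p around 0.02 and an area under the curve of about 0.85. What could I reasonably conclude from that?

With eight people per group, I'd first ask whether one patient with a strong interferon response could create the difference. For the fold change, that is possible: seven patients at the control level and one at nine times that level would double the mean, and IFI44L is inducible enough to do this. But a sample's influence on ranks saturates. An AUC of 0.85 means that patients are higher in about 54 of the 64 patient-donor pairs, and one patient contributes at most eight. Removing the highest leaves at least 46 of 56, an AUC of about 0.82, so the direction survives.

The same arithmetic shows that the ROC curve is not independent confirmation. The AUC is the rank-sum statistic rescaled, and 0.85 corresponds to p around 0.02 at this sample size. Its uncertainty is wide, roughly 0.65 to nearly 1. The test itself is sound, since you chose the gene beforehand, balanced the runs and used people as the unit of analysis. Even doubling p for the two preparations gives about 0.04.

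You could reasonably conclude that IFI44L expression is higher in these patients' CD14+ monocytes, by an imprecisely estimated factor of about two, consistent with increased interferon signalling. Show all sixteen values and report the PBMC result alongside. It is a credible exploratory association worth testing in an independent cohort. A diagnostic claim would also need patients with other inflammatory diseases, since IFI44L rises in several of them.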